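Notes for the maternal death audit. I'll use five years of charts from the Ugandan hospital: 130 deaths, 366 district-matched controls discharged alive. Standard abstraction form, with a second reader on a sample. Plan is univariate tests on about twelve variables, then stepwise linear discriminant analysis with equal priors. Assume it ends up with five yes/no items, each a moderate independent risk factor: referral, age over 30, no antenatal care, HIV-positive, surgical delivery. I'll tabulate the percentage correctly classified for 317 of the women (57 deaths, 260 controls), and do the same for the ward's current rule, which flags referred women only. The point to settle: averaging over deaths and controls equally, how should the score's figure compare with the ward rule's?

I'm comparing the mean of sensitivity and specificity, which is what a discriminant with equal priors approximately optimises. The ward rule uses one of the score's five items, so the question is how much the other four add. As a rough illustration, an item present in 30% of controls with an odds ratio of three appears in about 56% of deaths, giving about 63% on its own. Five independent items of that strength give a little over twice the standardised separation, which works out at roughly 72–73%.

I do wonder about testing the score on women used to fit it, since the ward rule gets no such advantage. Overfitting would have to contribute nearly ten points to explain that gap. With five binary items chosen from about twelve, and at least 57 deaths, I'd expect roughly two to four points. That trims the advantage but is unlikely to remove it, and bootstrapping the whole selection procedure would estimate the correction.

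I also notice that the 317 include only 44% of the deaths but 71% of the controls. If incomplete charts are the reason, women who died soon after arrival may be underrepresented. That limits how well the percentages generalise, but both rules are being judged on the same women. To erase the gap, referral would need to carry almost all the information in this subset, which doesn't fit five moderate independent risk factors.

So I expect the score to beat the referral-only rule, roughly 70–75% against 60–65%, with a somewhat smaller advantage in new patients. I'd report sensitivity and specificity separately as well as their average, because the score needn't win on both, and the raw percentage correct across all 317 would be dominated by the controls.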